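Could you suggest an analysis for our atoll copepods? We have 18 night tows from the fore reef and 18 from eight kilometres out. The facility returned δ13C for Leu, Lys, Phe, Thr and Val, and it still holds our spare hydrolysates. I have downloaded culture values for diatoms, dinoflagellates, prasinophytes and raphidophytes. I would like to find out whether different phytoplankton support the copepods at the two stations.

Most people would trim the culture table to your five columns and classify straight away. That removes isoleucine, without which diatoms and prasinophytes overlap. Reef zooplankton can resemble the former and offshore zooplankton the latter, so your station difference could vanish. Had lysine been missing, all four groups should still have separated.

Ask the facility today whether it can report Ile or rerun those hydrolysates.

Meanwhile, confirm the need, because the evidence comes from one culture collection. Build two linear discriminant classifiers, one using your five amino acids and one adding Ile. For each, subtract every sample's own panel mean and then remove one redundant column. Hold out each culture in turn and count the swaps between diatoms and prasinophytes.

If Ile resolves them, centre the copepods on all six and assign them, flagging any far from every cluster. Treat the labels as resemblance only. If Ile is unobtainable and the pair stays merged, skip assignment and compare centred Phe, Thr and Lys directly between stations.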